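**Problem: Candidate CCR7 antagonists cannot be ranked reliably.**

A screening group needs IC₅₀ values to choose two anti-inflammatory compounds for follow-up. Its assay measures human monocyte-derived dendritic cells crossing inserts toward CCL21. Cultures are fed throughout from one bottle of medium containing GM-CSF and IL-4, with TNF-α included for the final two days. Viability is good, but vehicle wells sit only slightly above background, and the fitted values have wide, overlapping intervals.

**Likely cause:** The single feeding medium keeps IL-4 present during TNF-α maturation. This lowers CCR7 and can increase background migration, squeezing the assay window from both ends. Refitting the curves cannot recover the lost signal.

**Remedy:** Prepare a separate maturation medium of RPMI, 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Before transferring cells into it for 48 hours, pellet them, nonadherent ones included, and rinse two or three times with plenty of unsupplemented RPMI. Switching bottles without rinsing is unreliable, because 1 ng/mL of IL-4 still reduces CCR7.

**Verification:** Donors vary and the supporting evidence is narrow, so compare old and new preparations from the same donor. Look for more CCR7/CD25 double-positive cells and a wider gap between chemokine and medium-only wells.

**Ranking:** Once that gap is adequate, repeat the titrations. Calculate specific migration by subtracting each condition's own medium-only count, then use inhibition = 100 × (1 − treated specific migration/vehicle specific migration). Fit these values and select compounds whose advantage holds across donors.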